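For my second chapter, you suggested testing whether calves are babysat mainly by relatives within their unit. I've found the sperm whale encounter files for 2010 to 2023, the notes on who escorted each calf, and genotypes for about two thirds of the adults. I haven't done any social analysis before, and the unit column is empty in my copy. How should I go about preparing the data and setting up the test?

Build the units from the sightings first, then ask whether each calf's escorts are more related to its mother than the other available unit members are. Ask whoever maintains the catalogue for existing assignments, which could save you weeks.

Make three tables linked by whale ID: sightings with date, time and cluster; individuals with sex, age class, mother and years present; and escort events. Keep only good photo identifications, and define babysitting consistently, for example as accompanying a calf while its mother dives. Confirm mothers genetically where possible, since calves also attempt to suckle from other females.

In SOCPROG or the R package asnipe, calculate simple ratio association indices, using days as sampling periods and counting whales in the same cluster as associated. Start with whales seen on at least five days, leaving out calves and mature males. Identify units by community detection in blocks of about three years, checking that members recur together across years. Compare the results with field notes, and keep genetics out of this step.

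Before fixing the list, including one from the catalogue, check each unit's network in every well-observed year. The usual rule links whales identified within two hours of each other in at least two years, so over fourteen years it can lump families that often live apart, making escorts look more kin-biased than they are. Modularity above roughly 0.3 suggests subdivision. If two sets go from separate to nearly always together, keep the original units and note when they merged. If association just fluctuates, keep one unit and label its subgroups. The distinction isn't sharp, so run your test both pooled and split.

Estimate relatedness with the R package related, using allele frequencies from all genotyped adults. Then make one row per calf, day and candidate escort, including only unit members seen that day and excluding the mother. Fit a binomial mixed model of whether the candidate escorted, with relatedness to the mother as the predictor and random effects for calf and candidate. Add observation effort, then association with the mother measured outside babysitting, to see whether kinship matters beyond companionship. Treat ungenotyped whales as missing, never as unrelated.

Before modelling, count the calves with a genotyped mother and at least two genotyped candidates, because that is your effective sample. If there are only ten or so, plot escort against non-escort relatedness for each calf and use a permutation test, shuffling relatedness values among each calf's candidates.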